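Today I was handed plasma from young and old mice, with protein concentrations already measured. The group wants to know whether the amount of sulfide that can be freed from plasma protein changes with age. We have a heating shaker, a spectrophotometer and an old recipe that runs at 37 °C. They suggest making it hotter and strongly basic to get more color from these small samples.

The obvious move is to keep the recipe's ascorbate, add NaOH and heat to 80 °C. That would cost me much of the signal, because ascorbate sharply lowers albumin's yield under those conditions. The reason is unsettled, but alkali releases sulfide without any reductant, so I will omit it.

For 0.5 mg protein in 50 µL, I need 100 µL of 0.4 M trisodium phosphate, which is more reproducible than NaOH, plus 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. The zinc must precede heating, or I will lose roughly four fifths of the signal. I will shake the capped tubes at 95 °C for 45 minutes, wash the pellets, develop methylene blue and read at 663 nm against blanks and sulfide standards treated alike.

Plasma can lower recovery a little, so I should include an albumin spike. Since ordinary disulfides also contribute, I will describe any age difference as a change in alkali-labile sulfur.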